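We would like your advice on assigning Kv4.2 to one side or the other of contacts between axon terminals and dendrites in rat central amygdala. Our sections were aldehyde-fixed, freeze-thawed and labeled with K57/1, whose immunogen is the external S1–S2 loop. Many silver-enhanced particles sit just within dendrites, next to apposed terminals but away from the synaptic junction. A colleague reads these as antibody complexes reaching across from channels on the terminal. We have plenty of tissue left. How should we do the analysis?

Provisionally assign those particles to the dendrite. Your colleague assumes that binding occurs in the extracellular space and that a particle inside a cell has been displaced there. In fixed rodent amygdala, however, K57/1 characteristically labels the cytoplasmic side of dendritic membranes, although it was raised against an outer loop. Treating that position as scatter could turn dendritic channels into presynaptic ones.

Start from this known behavior, then verify it in your material, since it rests on a small amount of descriptive evidence.

First, prepare a permeabilized test batch. Suitable conditions are 4% formaldehyde, 0.05% glutaraldehyde and picric acid, followed by sucrose and freeze-thawing. Give alternate sections an antibody to the channel's intracellular C-terminus.

Second, measure each particle's distance from the dendritic membrane, calling inward positive and outward negative. Use only crisp cross sections, and include stretches with no terminal nearby. Expect both antibodies to give mostly positive values and similar extrasynaptic distributions, with or without a neighboring terminal.

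Third, develop some sections with peroxidase. The product diffuses locally, but finding it within dendrites identifies the compartment independently of silver grain size. If you can make SDS-digested replicas, search both fracture faces, expecting label on the protoplasmic face.

Fourth, obtain Kv4.2 knockout and wild-type mice and process them just as you do the rats, preferably with an independent marker for your neurons. Inner labeling that is absent from the knockout and mirrors the C-terminal antibody should be accepted.

Finally, write the assignment rule so that a particle lining the inside of a membrane belongs to the profile containing it. Apply this to terminals and dendrites alike, including in double labeling. A partner antibody that labels the opposite replica face would require matched complementary replicas.

When publishing, show the predicted epitope and observed particles separately. These controls neither identify the bound epitope nor revise native topology, and the reversal remains unexplained.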